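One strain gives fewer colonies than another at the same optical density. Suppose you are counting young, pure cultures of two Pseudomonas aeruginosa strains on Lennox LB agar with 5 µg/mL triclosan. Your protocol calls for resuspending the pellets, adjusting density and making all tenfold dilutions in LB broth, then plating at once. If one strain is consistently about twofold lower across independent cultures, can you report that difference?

You can read these counts in the usual way. Triclosan plates do undercount P. aeruginosa when the cells have first spent about half an hour in PBS. That loss varies by strain and can imitate a difference of this size, and it is the reason to count PBS-handled samples on Vogel–Bonner minimal agar. Your cultures, however, are pure and stay in LB from resuspension to plating. Handling them this way prevents the loss, so there is no reason to change the agar.

Make the ordinary checks. Confirm that the density readings lie in the instrument's linear range, that each tube is well mixed, and that colony numbers fall about tenfold with each dilution. Keep plating promptly, because cells left waiting in LB can multiply. Calculate CFU/mL by dividing colonies by the plated volume and the dilution fraction.

If those checks pass, keep the triclosan plates and report that the strain yields about half as many colony-forming units per unit of optical density under your conditions.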